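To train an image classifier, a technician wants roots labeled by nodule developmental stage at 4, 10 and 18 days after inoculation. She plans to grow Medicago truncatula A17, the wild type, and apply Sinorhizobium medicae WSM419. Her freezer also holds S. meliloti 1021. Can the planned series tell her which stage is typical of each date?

Start with what produces a label. The stage seen depends on the plant, the bacterium and the date, so write it as S(plant, strain, day). Using one inoculum misleads when changing the strain would change S and the conclusion is meant to cover both strains.

That condition is met in the partial-function Medicago signaling mutant nsp2-3, which begins nodules late with 1021 and without visible lag with WSM419. Deciding which stage that mutation impairs therefore takes both bacteria.

The technician's plants, however, are all wild-type A17. For that line, on days 4, 10 and 18,

S(A17, 1021, day) = S(A17, WSM419, day).

Those are exactly her sampling dates. A second inoculum would double the plants and return the same stages, so the ordinary design answers her question.

She should inoculate five-day-old seedlings with WSM419 at an optical density of 0.1 at 600 nm, stage the roots under a microscope on each date, and label the images from that single series.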